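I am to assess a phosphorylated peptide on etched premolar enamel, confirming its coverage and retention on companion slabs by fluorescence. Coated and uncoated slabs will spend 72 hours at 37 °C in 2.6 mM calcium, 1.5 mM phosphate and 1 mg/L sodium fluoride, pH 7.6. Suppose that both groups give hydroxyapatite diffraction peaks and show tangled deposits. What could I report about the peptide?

The obvious worry is that the coating washes off, but the fluorescence check will cover that.

What bothers me more is that the recipe drives the process hard and has no milder comparison. Useful output often rises with drive and then falls, even while some other sign of success persists. Overnight lysis of blood spots in hot guanidine improves human DNA recovery while scarce malaria DNA disappears. Nobody knows why, but the result passes for a valid negative.

My diffraction peaks could reassure me just as falsely, because disordered apatite produces them too. Supersaturation is my drive, and alignment is what I stand to lose. I could end up reporting that mineralisation worked and the peptide failed, when the peptide never had a fair chance.

A strongly supersaturated buffer can cover both coated and bare enamel with disordered mineral, trace fluoride notwithstanding, probably because precipitation in solution overwhelms surface-directed growth. I would therefore report the result as inconclusive. Before rejecting the peptide, I will run new slabs in artificial saliva for about six days, with daily changes and both uncoated and unmodified-peptide controls. I will base the verdict on aligned crystals continuous with the enamel in cross-section, supported by nanoindentation.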